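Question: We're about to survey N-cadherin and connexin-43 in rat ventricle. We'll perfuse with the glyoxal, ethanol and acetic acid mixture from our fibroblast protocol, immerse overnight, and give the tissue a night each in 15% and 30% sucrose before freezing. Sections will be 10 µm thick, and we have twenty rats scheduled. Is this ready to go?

Best answer: Ice damage is the usual fear with frozen muscle, but your sucrose steps are the standard protection. I am less sure about moving a complete formulation from a dish to an organ. Its additives have only proved themselves in the original sample, and can behave quite differently in another.

In mouse heart, just 0.8% acetic acid makes N-cadherin signal-to-noise about six times worse than with plain glyoxal. The evidence is thin and the reason unknown, so for rat this is only a suspicion. If it carries over, your survey could undercount junctions in all twenty animals.

Run a pilot first. Make the baseline 3% glyoxal in PBS with no additives, using 3.75 mL of 40% stock and 46.25 mL of buffer, overnight at 4°C. Compare it with versions containing 0.8% acetic acid alone and 20% ethanol alone, plus brief and overnight paraformaldehyde. Divide peak by valley intensity across the junctions, which should reveal whether either additive hurts, and keep an additive only if it helps.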